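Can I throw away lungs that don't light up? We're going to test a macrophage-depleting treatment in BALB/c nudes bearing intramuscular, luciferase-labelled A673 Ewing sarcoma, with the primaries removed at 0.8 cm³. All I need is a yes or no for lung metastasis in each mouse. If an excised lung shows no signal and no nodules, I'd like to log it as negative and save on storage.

Keep them, and score every lung on hematoxylin and eosin sections. In your model, about half of untreated BALB/c nudes have microscopic metastases that neither the camera nor your eyes will catch. It is in athymic nudes that A673 lesions grow larger and glow. Logging dark lungs as negative could hide your treatment's effect.

Results are mixed across labs, so image and then section your first ten or so untreated lungs to see how the readouts compare for you. Unless they agree, with several positives, take your yes or no from the slides.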